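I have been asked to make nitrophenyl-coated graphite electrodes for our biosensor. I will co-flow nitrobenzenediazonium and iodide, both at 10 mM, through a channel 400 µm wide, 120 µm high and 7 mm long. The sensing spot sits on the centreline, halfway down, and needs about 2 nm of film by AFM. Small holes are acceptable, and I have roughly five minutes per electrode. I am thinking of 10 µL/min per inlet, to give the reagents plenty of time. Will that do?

No, that would leave me a monolayer, about 1 nm, just as very fast flow would. Intermediate flow gives twice that mid-channel. My own suspicion is that iodine builds up in a slow stream and consumes the aryl radicals. Slow flow nearly catches up by an hour and gives continuous coverage, but I cannot spare an hour. With another salt or chip, I would compare flows above and below mine first. Here I will run 50 µL/min per inlet for five minutes, check a scratch by AFM, and run longer if I need more.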